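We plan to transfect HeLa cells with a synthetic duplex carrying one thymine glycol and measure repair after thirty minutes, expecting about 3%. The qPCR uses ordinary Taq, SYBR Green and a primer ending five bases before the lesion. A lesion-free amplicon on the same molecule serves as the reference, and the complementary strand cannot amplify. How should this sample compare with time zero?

Uneven transfection needn't trouble you, since your reference corrects for the amount recovered. Look instead at your reliance on an obstacle to stop an enzyme. Wherever stopping is incomplete, whatever gets through is counted as though the obstacle were gone. Taq sometimes copies through thymine glycol, so expect time zero to read about 6% repaired and your sample about 9%. That is roughly half a cycle, which you could easily dismiss as no repair.

Redesign the primer to cover the lesion and end one nucleotide past it, with its penultimate base an A opposite the glycol. Although this looks as if it would bridge the block, it can widen the gap between damaged and undamaged DNA from about four cycles to five or six. Possibly the distorted end behaves like a mismatch. Keep your Taq, because proofreading enzymes leave only about one cycle. The evidence comes from one sequence context, so screen endings from −1 to +2 on pure templates, with +1 as your leading candidate.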